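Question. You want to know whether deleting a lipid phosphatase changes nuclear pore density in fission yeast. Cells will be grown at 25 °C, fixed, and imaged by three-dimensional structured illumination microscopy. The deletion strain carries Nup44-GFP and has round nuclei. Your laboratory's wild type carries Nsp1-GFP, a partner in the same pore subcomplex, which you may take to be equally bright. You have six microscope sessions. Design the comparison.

Model answer. The two strains differ both in the property under test and in the label through which it will be measured. A count of labelled objects records what that label allows us to detect. If the label changes with the condition, any difference in detection is added to the biological difference, and the data cannot separate them.

Here the objects are pores and the labels are two nucleoporins. Should the mutant's marker read lower, a harmless deletion would appear to remove pores. Should it read higher, a real loss could disappear. Nothing in the question tells us which to expect.

In fission yeast, pore counts by this method differ reproducibly with the tagged nucleoporin, and neither equal brightness nor a shared subcomplex guarantees agreement. The reason is unknown. I would therefore put the deletion into the Nsp1-GFP background, so that both strains carry the same protein and fluorophore. Each session would include independent cultures of mutant and wild type, compared at the same cell cycle stage with fixed detection settings. For every nucleus I would divide the spot count by the surface area, then divide that density by the wild-type mean from the same experiment. I would report these ratios across the six sessions.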